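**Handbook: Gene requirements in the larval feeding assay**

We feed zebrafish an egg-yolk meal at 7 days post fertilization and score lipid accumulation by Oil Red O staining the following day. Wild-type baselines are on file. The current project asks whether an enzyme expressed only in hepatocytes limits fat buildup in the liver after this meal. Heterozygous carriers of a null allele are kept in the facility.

1. **Use the mutant as usual.** Morpholino soaking is useful at this age when the target lies in pinocytic mid-intestinal enterocytes. This enzyme is in hepatocytes, where that uptake cannot be assumed.
2. **Intercross carriers and feed the offspring together.** Siblings provide controls with the same background and food supply.
3. **Stain and score livers before genotyping.** This keeps the scoring blind.
4. **Compare homozygous mutants with wild-type siblings across several clutches.** Include unfed larvae to distinguish a response to the meal from a baseline defect.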